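A bulk measurement includes everything that responds to it, whatever name we give the result. When virus-like particles are chemically dyed, for example, cell-derived vesicles in the same preparation can capture almost all the dye. Overall fluorescence then greatly exaggerates how well the intended particles are labelled.

A balance is equally undiscriminating. Arginine-rich calf thymus histone is traditionally treated as histone H3, but can be mostly other histones, so its weight overstates the H3 dose. Neither a buffer blank nor a tared tube helps, because the extra material arrives with the sample.

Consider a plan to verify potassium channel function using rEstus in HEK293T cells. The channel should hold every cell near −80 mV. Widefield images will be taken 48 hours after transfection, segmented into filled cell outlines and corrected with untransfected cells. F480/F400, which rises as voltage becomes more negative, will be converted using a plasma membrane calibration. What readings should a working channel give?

A filled outline is another bulk measurement, collecting light from any sensor that it encloses. The surface pool corresponds to the intended particles or to H3, and internal pools to their companions. What the analogies cannot supply is the direction of error. Internal rEstus can be bright at 400 nm and nearly dark at 480 nm, probably because acidity favours the neutral chromophore. The denominator is therefore inflated. Expect readings scattered on the positive side of −80 mV, making a good channel seem weak or unevenly active.

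Untransfected cells lack this voltage-insensitive signal, so it must be excluded by location. Trace a thin band along the periphery at 480 nm, inspect it at 400 nm, and delete portions adjoining internal spots. Take both background-subtracted means from that single selection, narrowing it if including more interior lowers the ratio. Judge the channel only against voltage-clamped cells analysed with the same bands.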